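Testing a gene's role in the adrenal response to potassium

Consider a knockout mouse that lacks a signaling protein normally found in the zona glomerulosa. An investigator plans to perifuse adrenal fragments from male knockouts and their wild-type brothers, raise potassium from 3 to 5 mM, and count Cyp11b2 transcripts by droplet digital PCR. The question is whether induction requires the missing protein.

A deletion can be seen to block induction only if wild-type tissue responds. In young adult C57BL/6 mice, 90 minutes at 5 mM K+ roughly doubles Cyp11b2 mRNA in female fragments, but male fragments show no detectable increase. An all-male comparison may thus yield two flat groups whatever the protein does. Plan around females, and check the colony first, because the pattern is not established for other strains and ages.

Start with wild-type females, together with wild-type males if males are still wanted. Provide potassium-deficient food (below 0.02% K+) overnight, a step that belongs to the working procedure but has not been shown to be required. Free the adrenals of fat and cut each into four. Keep each animal's glands apart, so that one can serve as its unstimulated control.

Perifuse both in carbogen-gassed medium at 37°C, flowing at 0.15 mL/min. Equilibration at 3 mM K+ lasts 30 minutes and is followed by 60 minutes with vehicle. One gland then receives 5 mM for 90 minutes while the other stays at 3 mM, with vehicle continuing in both.

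For each gland, divide Cyp11b2 copies by reference gene copies. Divide the stimulated gland's ratio by the control gland's to obtain the animal's fold change, the counterpart of 2^(−ΔΔCt) in qPCR. Summarize the sexes separately, since averaging in unresponsive tissue shrinks the effect.

The main experiment compares these fold changes between littermates of the two genotypes, in numbers based on the pilot's variability and the difference sought. Include wild-type tissue given 10 nM tacrolimus during pretreatment and stimulation as a positive control for abolished induction.

If no pilot animals respond, troubleshoot the preparation before comparing genotypes. If only females respond, a stronger or longer stimulus could be explored in males, but neither is known to work. In that event, compare female knockouts with their wild-type sisters.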